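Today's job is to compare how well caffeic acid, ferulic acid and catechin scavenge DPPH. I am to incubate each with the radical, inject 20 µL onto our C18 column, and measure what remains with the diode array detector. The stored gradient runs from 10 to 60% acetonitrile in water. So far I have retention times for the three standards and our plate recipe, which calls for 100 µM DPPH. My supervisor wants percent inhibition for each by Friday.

Before mixing any samples, I must find how much DPPH this gradient requires. A water-rich separation itself turns radical into DPPH-H. At 100 µM I might have no control peak, and even 1 mM can vanish.

I will inject DPPH alone in methanol at 0.5, 1, 1.5, 2, 2.5 and 3 mM, keeping our gradient and 20 µL volume. I will leave acid out of the eluent because it can add peaks and spoil the separation of the two forms.

For each run, I will divide the radical area at 517 nm by the DPPH-H area at 330 nm. I can recognise DPPH-H because it elutes earlier and lacks the 517 nm band. Plotted against concentration, the ratio should climb while system losses dominate and then flatten. I want to work on the flat part, once I have ruled out detector saturation. My provisional choice is 2.5 mM, but that figure has thin support across columns, so my own curve decides. Changing the column, gradient or volume means repeating it.

The antioxidants must rise to match. Five volumes of 3 mM DPPH plus one of 3 mM standard give 2.5 and 0.5 mM, and my control gets methanol in place of standard. After 50 minutes I will inject and calculate 100 × (control area − sample area)/control area at 517 nm. Strong scavengers may take most of the radical, so dose–response curves would need dilutions.

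Flavone will be my inactive check, and mixing should change neither its peak nor the radical's. I will also inspect the calibration intercept, since a good R² can conceal loss. A fixed loss L at concentration C inflates inhibition by C/(C − L), perhaps a tenth even here. For absolute values I will convert areas to concentrations first, staying within the calibrated range. If time allows, I will confirm that a 30% acetonitrile start gives similar answers.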